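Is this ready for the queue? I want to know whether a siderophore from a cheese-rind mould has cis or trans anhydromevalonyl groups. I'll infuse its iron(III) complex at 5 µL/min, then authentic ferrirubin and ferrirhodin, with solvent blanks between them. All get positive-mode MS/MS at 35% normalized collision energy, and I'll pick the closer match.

Best answer: People will mention carryover, but your blanks will reveal that. Picking the nearer of two references, though, works only if they lie well apart. When isomers are measured in a state where they behave alike, small fluctuations can choose the winner.

Your two standards are in such a state, because both ferric complexes yield similar fragments. You could name either geometry with little real support.

Take the iron out of all three samples, and MS/MS can tell them apart without degradation, though why is unexplained. Use excess 8-hydroxyquinoline in water for 30 minutes at 60 °C, extract five times with chloroform, and desalt the aqueous phase on C18. Practise on a little standard, then fragment [M+H]⁺, at m/z 958.47 for both standards; if your unknown's mass differs, first establish that it is a ferrichrome, since the rule is untested in other siderophore families.

The trans ligand, from ferrirubin, ejects an internal hydroxyornithine (130.074 Da) without losing any acyl group. The cis ligand, from ferrirhodin, mainly loses one, two and three acyl groups (112.052 Da each). Confirm that contrast in your standards, and then match the unknown.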